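A repair template tells a cell what to write after Cas9 cuts its DNA. Experience elsewhere says that templates matching sequence far from the cut rarely work. Yet in the malaria parasite Plasmodium knowlesi they yield plenty of edited survivors, probably because cut cells must use the template or die. An expectation carries with it the properties of the cases that produced it.

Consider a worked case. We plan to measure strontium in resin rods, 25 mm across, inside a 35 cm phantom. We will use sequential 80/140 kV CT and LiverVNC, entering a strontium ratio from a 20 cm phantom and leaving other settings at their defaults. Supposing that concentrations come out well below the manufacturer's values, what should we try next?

Here too, a rule is being used outside its home territory, where it will treat the newcomer as one of the original cases. The software's beam-hardening correction stands where experience from other organisms stood: it adjusts the dual-energy ratio for size as though strontium were iodine. We could blame the rods for a software error.

Calcium shows what can happen. Its ratio changes less than iodine's, so at abdomen size it is overcorrected, reading about a fifth low in sequential scans and saturating in either direction in split-filter scans. Strontium's error has to be measured, since even the size trend varies: iodine and calcium ratios can rise with size sequentially, yet fall with a split filter.

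Scan several concentrations at both diameters, and fit low-energy against high-energy HU. Turn off the iodine correction, enter the 35 cm slope, choose resin-matched basis materials and recalibrate concentration. If this was the trouble, the rods' virtual non-contrast values should now match plain resin.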